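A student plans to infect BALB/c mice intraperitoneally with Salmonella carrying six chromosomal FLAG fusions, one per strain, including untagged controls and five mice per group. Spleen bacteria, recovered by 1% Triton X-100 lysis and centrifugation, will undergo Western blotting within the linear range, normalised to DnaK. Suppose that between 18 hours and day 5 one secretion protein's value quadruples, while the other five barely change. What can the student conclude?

The student can conclude that this one protein becomes selectively more abundant in spleen bacteria, rising about fourfold relative to DnaK between 18 hours and day 5, provided the rise is consistent across the mice.

Any ratio can rise because its denominator falls, and DnaK is a stress-responsive chaperone, so it is reasonable to ask whether it changed during infection. To produce this result, however, DnaK per bacterium would have to drop to a quarter of its earlier level. That would be a very large fall for such an abundant chaperone, and because all six strains share the same reference, organ, route and sampling times, it would raise all six values together. The other five could stay flat only if they too had each fallen fourfold, in step with DnaK. A rise in one protein is much the simpler explanation. A modest drift in DnaK could shift the exact figure, but could not make one protein stand out from the rest.

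The design supports this reading. Untagged controls establish that the bands come from the FLAG fusions, measurement within the linear range makes the fold change meaningful, and five mice per group show how it compares with variation between animals.

The protein therefore accumulates in the recovered bacteria as infection progresses, while the other five remain roughly steady, making it a good candidate to test for a role in later systemic infection.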